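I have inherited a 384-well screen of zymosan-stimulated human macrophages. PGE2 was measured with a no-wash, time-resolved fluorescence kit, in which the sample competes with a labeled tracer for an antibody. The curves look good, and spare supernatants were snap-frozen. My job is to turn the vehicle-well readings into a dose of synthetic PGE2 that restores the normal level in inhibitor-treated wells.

I should base the dose on liquid chromatography with tandem mass spectrometry (LC-MS/MS). Fluorescence detection still relies on an antibody, which may count other cyclooxygenase products just as an ELISA can. My rescue could then succeed only because I overdosed.

I'll pool spare vehicle supernatants into several 1 mL samples, reserving a little of each for the kit. Each gets 2–3 ng of deuterated PGE2-d4 before solvent extraction, so losses cancel. The facility should use a C18 column in negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. Above all, I need authentic standards showing that PGD2 elutes separately, since it shares PGE2's transition.

A standard curve will turn area ratios into nanograms. Dividing by the starting milliliters and multiplying by 2.84 gives my dose in nM.

Not every laboratory sees antibody assays read high, so I'll divide kit values by their LC-MS/MS partners and see whether the ratios approach one. The screen remains useful for ranking overall prostaglandin output, although compounds that redirect synthesis between prostaglandins could mislead it.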